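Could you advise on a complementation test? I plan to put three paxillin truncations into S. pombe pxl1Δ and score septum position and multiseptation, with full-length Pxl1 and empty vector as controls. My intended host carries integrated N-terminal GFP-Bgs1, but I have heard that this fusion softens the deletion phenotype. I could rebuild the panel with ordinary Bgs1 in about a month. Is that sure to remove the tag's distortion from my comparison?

Yes. GFP-Bgs1 partially suppresses the sliding and septation defects of pxl1Δ, and strains with untagged Bgs1 are the right ones for measuring them. In your intended host, the empty-vector control would already be partly rescued. That narrows the range in which you judge complementation, and a weak truncation could look nearly normal.

Rebuild all five strains in one background with native, untagged bgs1, and include wild type. Keep several independent isolates of each. Leave out Cdc15-GFP as well, since it worsens misplacement when pxl1 is repressed.

Stain early log-phase cultures with Calcofluor White at 50 μg/ml. Measure cell length L and the distance d from septum to nearest tip, then calculate percent offset as 100 × (L/2 − d)/L. Report the fraction above 10%, and tally singly septated and multiseptated cells separately.

Expect roughly a third of empty-vector septa to exceed that threshold, against essentially none in wild type. Spend the month on the rebuild, and judge each truncation against the untagged empty-vector and full-length controls.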